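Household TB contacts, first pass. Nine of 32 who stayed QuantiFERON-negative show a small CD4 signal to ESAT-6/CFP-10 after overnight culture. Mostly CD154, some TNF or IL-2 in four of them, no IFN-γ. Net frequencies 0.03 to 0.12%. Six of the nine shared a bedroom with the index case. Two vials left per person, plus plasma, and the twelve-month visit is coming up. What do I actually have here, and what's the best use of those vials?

You have four candidate IFN-γ-independent responses and five CD154-only signals I wouldn't yet count as sensitisation. Overnight CD154 can have high background, and subtraction leaves its noise and any nonspecific activation. This varies between labs, so check it in unexposed donors. The four could reflect sensitisation, as in TB "resisters", but don't establish infection or protection. The alternatives are noise, a peptide contaminant, or early infection before conversion.

Before thawing anything, compare raw counts of CD4 cells making any of the three cytokines with DMSO-matched controls. Require both three times background and a false discovery rate of at most 0.01 (MIMOSA, or one-sided Fisher's with Benjamini-Hochberg correction), accepting that this misses some weak responses. Confirm that your positive control made IFN-γ, and check bedroom sharing among the other 23.

I'd spend one vial on a blinded repeat, including nonresponders, local unexposed donors and QuantiFERON-positive controls. Use 1 to 2 million cells per well with vehicle, separate ESAT-6 and CFP-10 pools from a new lot at 1 to 2 µg/mL per peptide, and a smaller SEB well. Keep the timing unchanged and add CD45RA, CCR7, CXCR3, CCR6 and IL-17, interpreting phenotypes only in responders. A reproducible cytokine-positive memory response absent from unexposed donors would be persuasive, while similar signals in those donors would suggest artefact.

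Save the second vial to run beside the twelve-month sample, or for peptide expansion if the repeat is equivocal. Plasma antibodies to ESAT-6/CFP-10 could add support, though a negative won't exclude sensitisation.

At the visit, repeat QuantiFERON, screen for symptoms and bank extra cells. Check the numerical results too, since values just under 0.35 IU/mL are weak evidence of being truly negative.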